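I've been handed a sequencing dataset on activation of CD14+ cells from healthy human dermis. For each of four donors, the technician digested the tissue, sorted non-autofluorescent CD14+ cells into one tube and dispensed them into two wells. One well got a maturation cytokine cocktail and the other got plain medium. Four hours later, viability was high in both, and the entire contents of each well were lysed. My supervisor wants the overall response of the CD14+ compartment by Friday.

The usual approach is to compare total CD14+ samples within donors, and its weakness is that a change in which cells were collected looks like a change in expression. That bites when the immature sample is a digest and the mature sample has crawled out of tissue. CD1c− macrophages mostly stay put while CD1c+ dendritic cells leave, so macrophage genes seem to fall. For that design I would need CD14+CD1c+ cells from both sources.

Did anything select cells differently here? Both wells were filled from one tube, and everything in them was lysed. No cell had to migrate to be counted, and four hours with good viability leaves little room for death or division to shift the mixture. The question also concerns the whole compartment. I can use the ordinary analysis without asking for another sort.

First, I'll check sample labels, read depth and mapping quality, and confirm that every donor has both libraries.

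Second, I'll drop genes with too few counts and normalize for library size and composition.

Third, I'll inspect a principal component plot for swaps or failed samples.

Fourth, I'll fit a negative binomial model with donor and treatment terms. Donors may have different subset proportions, but each is compared with their own control.

Fifth, I'll test the treatment term and report log fold changes with their uncertainty, using a 5% false discovery rate.

Sixth, I'll look at CD80 and other expected activation transcripts to see whether the cocktail worked, remembering that digestion may already have nudged the controls.

Finally, I'll describe the result as the response of total non-autofluorescent CD14+ cells, without assigning it to either subset.

If we ever add a crawl-out arm, I'll stain both the emigrants and the digested remnant for CD1c, since groups disagree about how cleanly the subsets separate. Friday's analysis can go ahead as planned.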